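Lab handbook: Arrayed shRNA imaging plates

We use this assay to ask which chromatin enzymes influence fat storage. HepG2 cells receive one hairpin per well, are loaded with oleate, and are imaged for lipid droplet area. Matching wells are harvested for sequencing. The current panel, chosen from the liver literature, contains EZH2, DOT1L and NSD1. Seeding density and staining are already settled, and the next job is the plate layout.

1. Compare each target with TBP in two untreated RNA-seq datasets, because published phenotypes do not guarantee expression. HepG2's NSD1 message is nearly absent, around 1% of TBP or lower.
2. Test our cells by RT-qPCR and western beside a positive line, because stocks can differ.
3. Read raw Ct values against a control lacking reverse transcriptase, since percentage knockdown means little near background.
4. Give undetectable targets' wells and libraries to independent hairpins against the others. Without a target, any droplet change is probably noise or an off-target effect.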